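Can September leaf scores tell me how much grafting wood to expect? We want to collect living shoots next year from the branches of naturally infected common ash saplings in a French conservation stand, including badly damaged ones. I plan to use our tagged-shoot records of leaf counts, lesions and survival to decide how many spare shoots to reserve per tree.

Most people would calculate survival from all the records, but that could leave you short on damaged trees. Their collar sprouts supply most shoots with over 20 leaves, and in saplings like yours those show less necrosis and much better survival into the next season, going by a limited, unmatched comparison.

Class trees by crown dieback, exclude those leafy shoots, and report their share, necrosis and deaths separately. Then, for each crown class, reserve at least the number of shoots you need divided by the surviving proportion of ordinary shoots.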